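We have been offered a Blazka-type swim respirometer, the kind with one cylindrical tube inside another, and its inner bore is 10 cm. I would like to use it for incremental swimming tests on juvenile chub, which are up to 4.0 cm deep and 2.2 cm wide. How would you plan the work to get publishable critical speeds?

Most people would confirm tail clearance, accept blockage below 10% and correct afterwards. At your 9%, however, confinement may remove a fifth or more of the speed, and the correction repairs only about a fifth of that.

For a round tube, the required bore is √(depth × width / b), where b is fractional blockage. Use 21 cm to reach 2% for publication, or at least 14 cm to remain below 5%. These targets are borrowed from juvenile grass carp, and 5% is merely cautious, so validate any narrower tube against the 21 cm bore with equally sized chub.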